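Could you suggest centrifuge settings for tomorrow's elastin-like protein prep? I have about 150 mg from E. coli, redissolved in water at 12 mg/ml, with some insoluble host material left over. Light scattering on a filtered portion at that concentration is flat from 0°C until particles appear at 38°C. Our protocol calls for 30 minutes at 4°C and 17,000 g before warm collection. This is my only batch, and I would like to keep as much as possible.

The standard approach is a long cold spin, and its weakness is that it can sediment product when an ELP is already beginning to aggregate at the rotor temperature. Such a protein may lose around a third in half an hour, which is a reason to try 2 minutes before considering urea. Yours first aggregates at 38°C, measured at your working concentration. You have more than thirty degrees of margin, so follow your protocol.

1. Chill the rotor and let the protein dissolve fully on ice, since undissolved lumps would leave with the debris.
2. Spin for the full 30 minutes at 4°C and 17,000 g. Cutting this short should save little product and could leave more host material behind.
3. Transfer the supernatant carefully. It should hold nearly all of your 150 mg, apart from liquid trapped in the pellet and ordinary handling losses.
4. Warm it beyond its transition and centrifuge it warm. Room temperature will be too cool for this protein in water.
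5. Redissolve the product in cold water and check its purity on your routine gel.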